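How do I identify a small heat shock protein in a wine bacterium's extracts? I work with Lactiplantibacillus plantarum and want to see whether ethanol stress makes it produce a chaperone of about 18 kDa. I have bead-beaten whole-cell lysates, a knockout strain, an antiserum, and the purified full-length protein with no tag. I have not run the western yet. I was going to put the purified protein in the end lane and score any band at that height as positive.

Score against purified protein mixed into knockout lysate, and include that mixture from the outset. The rest of a crude sample can slow a small protein, so scoring by the pure band risks a false negative. This is known for the E. coli fimbrial subunit CfaB, though only in one laboratory's gel system. Your chaperone may or may not behave that way, and one extra lane will tell you.

Give the knockout the same ethanol treatment and load equal cell equivalents. Add the standard to some of its lysate ahead of the sample buffer, at about the signal you expect from the wild type. Keep four lanes together: standard, knockout with standard, wild type and knockout alone.

Any offset between the first two is the lysate's contribution, and repeats will show how much variation to allow. If there is no offset, the pure standard is adequate under those conditions. Call the wild type positive when its band matches the spiked lane and the plain knockout is blank there. For a near miss, spike the wild-type lysate too. A doublet that persists suggests a real difference.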